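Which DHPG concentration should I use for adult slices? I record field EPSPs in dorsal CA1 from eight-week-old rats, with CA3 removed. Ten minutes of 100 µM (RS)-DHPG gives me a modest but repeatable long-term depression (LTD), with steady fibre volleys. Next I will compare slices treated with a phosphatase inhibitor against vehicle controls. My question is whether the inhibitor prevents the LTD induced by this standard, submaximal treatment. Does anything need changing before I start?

Most people would stay with 100 µM for ten minutes, and that is the right choice here.

That concentration causes trouble when someone wants the largest LTD a slice can express, or compares that capacity between groups. In adult rat dorsal CA1 it gives only about half the maximum, and finding the ceiling takes about 1 mM, with a check at 3 mM. You are asking whether a submaximal response can be blocked, and you already induce that response reliably. Your conclusion does not depend on where the ceiling lies, so proceed as usual.

1. Cut all slices the same way and from the same dorsal level, because ventral tissue gives larger LTD.
2. Assign slices from each rat to inhibitor or vehicle, matching the solvent concentration and interleaving the recordings.
3. Allow the inhibitor to equilibrate and obtain a stable baseline. Include some slices that receive no DHPG, to reveal drift or effects of the inhibitor alone.
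4. Record an input/output curve from one to ten times the threshold stimulus.
5. Apply 100 µM (RS)-DHPG for ten minutes, wash for 40 minutes, and repeat the curve. Check that the fibre volleys have stayed stable.
6. For each curve, fit a line to field EPSP slope against fibre volley amplitude. Calculate LTD (%) = 100 × (1 − gradient after / gradient before).
7. Compare inhibitor with vehicle, accounting for slices that came from the same animal, and give the difference with its confidence interval.

Choose the number of rats using the variability of your existing recordings, since a partial block of a modest depression is easy to miss. Report the result as the inhibitor's effect on LTD induced by 100 µM DHPG.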